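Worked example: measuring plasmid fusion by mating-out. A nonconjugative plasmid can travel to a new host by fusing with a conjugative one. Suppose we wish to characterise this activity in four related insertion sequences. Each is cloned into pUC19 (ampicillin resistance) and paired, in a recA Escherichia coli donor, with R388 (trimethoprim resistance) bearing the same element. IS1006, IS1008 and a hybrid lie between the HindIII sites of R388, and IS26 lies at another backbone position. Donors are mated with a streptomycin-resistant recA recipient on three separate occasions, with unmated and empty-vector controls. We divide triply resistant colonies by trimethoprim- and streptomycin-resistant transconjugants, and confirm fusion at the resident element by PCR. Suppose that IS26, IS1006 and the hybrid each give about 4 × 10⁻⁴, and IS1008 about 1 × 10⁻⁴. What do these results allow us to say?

My first question is whether position in R388 could masquerade as a property of the element. Neighbouring transcription or local supercoiling might alter transposase expression or target accessibility. However, IS1006, IS1008 and the hybrid share a site, so position cannot explain the fourfold difference among them. Only the IS26 comparison is exposed. To conceal a substantially different activity, its site would have to shift fusion severalfold, and by just enough to match the other two. A modest effect seems likelier, and both partners carry the element, with the high-copy pUC19 probably supplying most of the transposase. Any effect of the insertion on conjugation largely cancels when I divide by R388 transconjugants.

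Next I ask whether the materials could produce triple resistance without fusion. pUC19 lacks a functional transfer origin, and recA in both hosts suppresses homologous recombination between the identical elements. Streptomycin removes donors, with the unmated controls revealing resistant mutants. Thymidine in the agar can weaken trimethoprim selection, but that would also show on those controls. Beta-lactamase from donors could destroy ampicillin locally and allow satellites, but these would fail the junction PCR. The empty vector measures element-independent carriage. I see nothing here likely to favour one element fourfold.

I would conclude that, provided the controls are well below these frequencies, all four elements support fusion targeted to a resident copy of themselves. IS26, IS1006 and the hybrid perform similarly in these constructs, at about one cointegrate per 2,500 transconjugants. IS1008 gives about one per 10,000, a modest reduction that I would accept if it holds across the three matings. These are frequencies of recovered cointegrates, not rates per generation. I would mention the different IS26 site, but would move it only if I needed to claim precisely equal intrinsic activity.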